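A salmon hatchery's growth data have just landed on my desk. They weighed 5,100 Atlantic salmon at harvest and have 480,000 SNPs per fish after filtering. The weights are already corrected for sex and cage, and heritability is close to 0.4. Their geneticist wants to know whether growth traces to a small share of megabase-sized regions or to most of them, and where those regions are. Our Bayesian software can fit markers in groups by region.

Most people would load every SNP, put a flat prior on the proportion of regions with effects, P, and let the sampler find it. With nearly a hundred markers per fish, I could get the answer "most of them" even if it is false. Under a common effect variance, dense regions seem able to earn inclusion by fitting residual noise, and matching chains would not expose that. Nor can I escape through region-specific variances. A region could then go quiet through a tiny variance, leaving P roughly where I initialised it.

What I need is a common-variance pilot on about 50,000 evenly spaced SNPs. The growth loci occupy the same regions however many markers I keep.

I'll lay out W regions of about 1 Mb. When a region with m SNPs is included, each SNP gets probability min(1, k/m), with k = 10. The prior mean of the variance will be Va/(H × P₀ × W × k), from the additive genetic variance Va, average heterozygosity H and initial proportion P₀. One chain will begin at 0.04 and another at 0.4. Each cycle, with w regions included, they will take a new P from Beta(1 + w, 1 + W − w).

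I won't trust a value that clings to its origin or drifts towards one, since even a thinned panel can inflate P when records are few. The backing is also slim: it comes from cattle simulations of each stage separately and leaves rare variants, major genes and real traits untested. I'll therefore simulate weights with known P on these fish and see whether our sampler finds it. Failing that, I'll thin harder or show results across assumed values.

Once the pilot passes, I'll lock P at its posterior mean and bring back all 480,000 SNPs in the same regions, lowering k to 2 and recalculating the variance prior. Region-specific variances are fine at that point. Two more runs at the pilot's credible limits will show how stable the map is. If the hatchery later wants regions half as wide, I'll halve P to preserve P × W.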